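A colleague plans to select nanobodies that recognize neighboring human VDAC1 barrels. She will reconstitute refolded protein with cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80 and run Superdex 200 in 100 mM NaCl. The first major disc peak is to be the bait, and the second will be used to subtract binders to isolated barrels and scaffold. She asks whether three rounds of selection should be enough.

Swap the two pools, and verify their contents before the first round. This recipe puts single VDAC1 barrels in the first disc peak and pairs in the second. As written, the subtraction step would remove the very nanobodies she wants, and the bait would offer no neighboring barrels to bind. Extra rounds would only reinforce that mistake.

She should keep the peaks in separate tubes, discard the fractions between them, and examine each by single-particle cryo-EM. A reconstruction near 7 Å is enough to count barrels. For an early indication, she can clear out empty discs and quantify both proteins on a gel against known loads. The second peak should have roughly double the first peak's VDAC1:scaffold ratio.

If she later makes subtraction discs with the smaller cMSP1D1ΔH5, they will need their own count. They run at nearly the same position as the cMSP1D1 pairs, although most contain just one barrel.

The number of rounds can follow from the enrichment she sees. She should subtract with the first peak and select on the second.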